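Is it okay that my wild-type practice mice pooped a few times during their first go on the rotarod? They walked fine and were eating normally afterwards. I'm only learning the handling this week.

Yes, that's completely normal. Mice often poop or pee when they're handled or put somewhere unfamiliar, and a first go on the rotarod involves both. Since yours walked and ate normally afterwards, you can carry on as planned. It usually eases over a few sessions, though even well-trained mice leave the odd pellet.

A few habits will make this week easier:

1. Let them settle in the testing room in their home cages for 30 to 60 minutes, and avoid practising straight after a cage change.
2. Move them in a tunnel or cupped hands where you can, as this makes them less anxious than being lifted by the tail.
3. Start at about 4 rpm, with the mouse facing against the rotation, and let it find its footing before you accelerate.
4. Keep to about three trials a day, with 10 to 15 minutes of rest between them.
5. Clean the rod and lanes between mice with 70% ethanol or your facility's usual cleaner, and let them dry. Keep paper towels handy, because a wet rod makes mice slip.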